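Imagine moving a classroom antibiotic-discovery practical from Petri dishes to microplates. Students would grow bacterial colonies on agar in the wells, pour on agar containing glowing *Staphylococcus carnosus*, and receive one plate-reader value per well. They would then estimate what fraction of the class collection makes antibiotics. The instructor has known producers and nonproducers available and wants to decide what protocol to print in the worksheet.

Compare broth and agar delivery of the reporter on known strains before printing anything. The reason follows from what the reader adds together:

Total light = background + central light + edge light.

A producer that extinguishes the centre removes just one term. If edge cells survive, the total can stay high and the class undercounts producers. Such rims occur in agar with *S. aureus*, which is scored much more reliably in broth. Yet format barely affects the error rate of *E. coli* Xen14, so *S. carnosus* might go either way.

In both formats, set out producers, including one with a hydrophobic antibiotic, a fast-growing nonproducer, reporter alone and reporter-free blanks. Start with week-old colonies grown at 30°C and 100 µL of reporter at 5 × 10^5 CFU/mL. Measure and photograph after one and two days, checking the edges.

Complete inhibition leaves only background, so set the threshold at the blank mean plus four blank standard deviations. If producers reach it in broth and the nonproducer remains far above, print the broth protocol, with triplicates and a confirming zone test.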